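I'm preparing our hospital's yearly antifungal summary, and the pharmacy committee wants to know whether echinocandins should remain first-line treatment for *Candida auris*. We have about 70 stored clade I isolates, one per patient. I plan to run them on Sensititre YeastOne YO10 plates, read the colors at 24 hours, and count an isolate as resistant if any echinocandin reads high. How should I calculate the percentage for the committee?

Fix the reading rule before counting. About a third of clade I isolates with wild-type *FKS1* turn every caspofungin well pink and falsely read above 8 mg/L, so your rule could badly inflate resistance. True mutants give that color too, so you can't just discard those rows.

Wherever the caspofungin row is entirely pink, record the lowest concentration that cuts growth by about 50% against the drug-free well. Note that this endpoint is subjective and off-label. Otherwise, take the first purple or blue well.

For every isolate, read anidulafungin and micafungin by color, flagging a possible mutant if either MIC exceeds 0.25 mg/L.

Treat an all-pink row as a likely artifact when its growth MIC is 0.5 mg/L or less and neither drug is flagged. Keep the resistant call when growth is undiminished and the other MICs are high. Sequence *FKS1* for conflicts or borderline flags of 0.5 mg/L.

Performance across laboratories isn't established, so try this blind on sequenced isolates first. Then give the committee the corrected percentage, listing unresolved isolates separately.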